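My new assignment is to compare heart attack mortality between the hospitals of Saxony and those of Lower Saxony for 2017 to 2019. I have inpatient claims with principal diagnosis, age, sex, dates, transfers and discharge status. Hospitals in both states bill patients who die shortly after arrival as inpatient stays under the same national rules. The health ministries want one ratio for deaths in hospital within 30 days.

Before dividing anything, I want to know whether the same patient would enter both datasets. Comparisons go wrong when one system bills emergency department deaths as outpatient visits and the other counts them as admissions, because the second then looks worse merely for recording them. Here both states bill those deaths as inpatient stays, so that source of bias is absent and the conventional calculation is right.

For each state I will take all inpatient infarction cases as N and their in-hospital deaths within 30 days as D, then calculate D/N. Same-day stays remain in. Removing them would throw away many deaths, including some that may reflect early treatment, without making the states any more comparable.

I will standardize both rates to one age and sex distribution, treat transfers identically, and give the ratio with a confidence interval. I will also repeat the calculation for ST-elevation infarction, since the mix of infarct types could differ.

My covering note will explain that a gap could reflect severity, coding, length of stay or deaths before reaching hospital, as well as treatment.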